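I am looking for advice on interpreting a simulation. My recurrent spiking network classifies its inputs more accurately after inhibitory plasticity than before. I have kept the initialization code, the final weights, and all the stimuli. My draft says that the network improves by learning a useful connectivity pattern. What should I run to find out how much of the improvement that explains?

A quick shuffle test could wrongly credit everything to connectivity, because scrambling inhibition fitted to each neuron can itself damage the network.

Instead, generate an untrained network with your initialization code. Multiply its inhibitory weights by g_trained/g_initial, where g is effective inhibitory strength divided by excitatory strength. With plasticity off and stimuli unchanged, confirm comparable dynamics, refit the readouts, and score held-out trials across seeds.

If this network performs about as well as your trained one, revise the draft, since balance suffices here. Check harder tasks before generalizing.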